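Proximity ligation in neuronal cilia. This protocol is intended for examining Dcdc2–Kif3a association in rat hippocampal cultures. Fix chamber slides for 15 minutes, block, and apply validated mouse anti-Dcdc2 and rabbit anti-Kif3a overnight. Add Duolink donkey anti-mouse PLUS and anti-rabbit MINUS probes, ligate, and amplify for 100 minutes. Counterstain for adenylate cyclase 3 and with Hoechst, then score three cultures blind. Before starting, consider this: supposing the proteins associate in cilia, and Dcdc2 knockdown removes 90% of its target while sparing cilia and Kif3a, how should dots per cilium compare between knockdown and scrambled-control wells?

Each specific dot requires a Dcdc2 antibody and a Kif3a antibody to bind within roughly 40 nm of each other. With cilia and Kif3a preserved, the main difference between wells is the supply of Dcdc2. Fixation, antibody access and amplification efficiency are shared and should largely cancel in the ratio, provided the cells are adequately permeabilised.

Background does not cancel in the same way, because it adds to both counts. As a rough illustration, three specific dots plus 0.3 background dots per cilium would become 0.3 plus 0.3, a fall of about 80% rather than 90%. To conceal the effect, background would have to exceed the specific signal considerably, which is unlikely with validated antibodies and species-specific probes. Wells lacking one primary antibody would estimate the probe contribution.

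Counting also need not be equally efficient in the two groups. A cilium is only a few micrometres long, and amplified products are roughly 0.5–1 µm across, so crowded dots can merge and be undercounted in controls. This would shrink the apparent difference. Erasing it would require cilia to remain nearly filled with signal after losing nine-tenths of their Dcdc2, which would be evident as continuous streaks and is unlikely at the usual low yield of endogenous proximity ligation.

The adenylate cyclase 3 stain defines where dots are counted. If that antibody is also from rabbit, its secondary could label the bound anti-Kif3a and blur the ciliary outline. Applied after amplification, it cannot create ligation products, and a directly labelled antibody or another host species avoids the problem.

Knockdown wells should therefore show markedly fewer dots per cilium than scrambled controls, probably severalfold fewer, with many cilia having none. The fall need not be exactly 90%. It would support Dcdc2-dependent proximity to Kif3a in cilia, without by itself establishing direct binding.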